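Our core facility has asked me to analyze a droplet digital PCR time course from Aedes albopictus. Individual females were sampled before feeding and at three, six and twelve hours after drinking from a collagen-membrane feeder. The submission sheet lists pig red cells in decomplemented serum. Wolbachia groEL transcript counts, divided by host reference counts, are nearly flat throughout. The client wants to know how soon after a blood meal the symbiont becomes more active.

These counts arise from a chain of events: the female swallows a meal, its components act in her gut, transcripts accumulate, and droplets count them. Precise counting cannot recover a response whose trigger was removed at the start. Decomplemented usually means heated, which I will confirm, and heating can abolish an early Wolbachia rise. Every fed time point shares that treatment.

I will report no detectable change on this diet and propose a matched rerun. We will split fresh serum, give half 30 minutes at 56°C, and blend each portion 1:1 with one red cell preparation. Females from one cohort will receive either meal or sugar, with all groups sampled at every time.

At each time I will compare log groEL-to-reference ratios, with confidence intervals. Unheated versus sugar will locate any onset, and unheated versus heated will expose the processing effect. DNA counts will show whether the bacteria multiplied.

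The evidence I know of is thin and covers only six hours, so the rerun must establish the rest of the curve.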